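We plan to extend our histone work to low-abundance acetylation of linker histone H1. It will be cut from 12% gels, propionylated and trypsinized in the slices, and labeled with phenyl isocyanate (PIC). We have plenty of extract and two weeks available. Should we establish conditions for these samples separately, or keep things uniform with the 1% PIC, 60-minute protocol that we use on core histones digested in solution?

You would be changing how the sample is made while holding the reagent dose constant. Identical recipes need not give identical conversion, because each preparation brings its own contaminants into the reaction. Any unconverted portion is then missing from the peak that you measure.

H1 has few arginines, so once propionylated it will probably need another protease for full coverage, but for labeling the significant change is the gel. Your protocol under-labels core histone peptides extracted from gels, conceivably because carryover competes for PIC. I suspect the same for H1, although that needs checking. If so, faint acetylated peptides could be lost, and H1 would seem to have fewer modified sites than it does.

Take the separate route, starting from the stronger conditions used for gel extracts. Recover the peptides without formic acid and buffer them at pH 8.5. In a hood, add 3 µl of freshly prepared 5% (v/v) PIC in acetonitrile per 10 µl, and hold at 37 °C for 90 minutes. Make both changes, since there is no assurance that prolonging the 1% reaction would do.

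Label half of a spare extract each way, and search with PIC as variable. For several abundant peptides, divide the labeled area by the labeled plus unlabeled areas. Adopt the stronger conditions if that comparative index rises.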